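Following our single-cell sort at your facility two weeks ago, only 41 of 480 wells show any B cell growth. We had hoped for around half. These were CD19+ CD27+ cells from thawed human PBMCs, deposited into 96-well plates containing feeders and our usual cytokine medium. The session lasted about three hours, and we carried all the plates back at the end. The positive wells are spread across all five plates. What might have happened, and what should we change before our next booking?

My best bet is that the cells lost viability during the session. Thawed B cells are fragile, and bicarbonate medium turns alkaline over three hours outside the incubator. Next time, rest the PBMCs for an hour or two before staining, include a viability dye and keep the sample chilled. Add 10 to 25 mM HEPES to the plates and move each into an incubator as it finishes. Ask for a 100 µm nozzle at about 20 psi, in single-cell mode.

However, if the last plate did as well as the first, time in the sample tube is less likely to blame. The next suspect is the culture, since tired feeders or weak IL-21 can support bulk growth yet fail single cells. Plate feeders the day before and use fresh cytokines. Missed wells are also possible, so have alignment checked on your plate type and sort into at least 100 µl.

To separate these, run a short pilot with one sorted plate incubated immediately, one held for three hours, and one hand-diluted from bead-enriched memory cells. A poor held plate implicates waiting, two poor sorted plates implicate sorting, and poor growth everywhere implicates the cells or culture. Limiting dilution is also your fallback. If growth is poor everywhere and your medium contains IL-4, try a plate without it, since it can reduce survival in bulk cultures with IL-21 and strong CD40L feeders, though single cells may differ.

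Before discarding the current plates, test the supernatants for IgG and IgM, as small clones hide among feeders.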